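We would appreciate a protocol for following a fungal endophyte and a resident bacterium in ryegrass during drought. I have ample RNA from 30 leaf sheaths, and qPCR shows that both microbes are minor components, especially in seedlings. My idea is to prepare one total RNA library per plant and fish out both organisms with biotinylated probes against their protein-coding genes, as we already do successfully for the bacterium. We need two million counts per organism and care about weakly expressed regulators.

The most valuable change is to make two libraries per plant. Probes that deliver about 90% coding reads for a bacterium tell you little about a fungus. From total RNA, expect only a fifth to a third or so of fungal reads to be countable, with much of the remainder multimapping to rRNA. Your faint regulators would be the first genes missed.

1. Divide each extract. Capture the fungus from a poly(A)-selected library and the bacterium from a total RNA library. Share one total RNA library only if an extract runs short. Selection is unsuitable for any transcripts of interest that lack tails.

2. Build the probes from the annotation you will use for counting, since unprobed genes largely disappear. Screen them against grass and microbial rRNA, and drop supposed coding genes that overlap rRNA from the counts. The source of the carryover is unsettled, so screening may not cure it.

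3. Estimate reads as 2 million / (target-mapped fraction × coding fraction). Use coding fractions of 0.9 for the bacterium, 0.45-0.55 for the selected fungus and 0.2-0.3 for the unselected fungus, choosing the lower values for seedlings. For illustration, fractions of 0.5 and 0.45 call for about 9 million reads, whereas 0.2 and 0.2 call for 50 million. Increase either figure to cover duplicates.

4. Sequence a pilot from the plant with the weakest qPCR signal. Map to grass, fungus and bacterium simultaneously, and record the target-mapped, coding, multimapping and rRNA fractions. Leave multimappers in, because filtering them conceals repeated rRNA loci. Revise the depth, and consider remaking any unselected fungal library dominated by rRNA.

5. Subsample the final reads and confirm that the number of detected genes stops climbing.

These planning values have limited support, and other groups' results are mixed. Let your own pilot overrule them.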